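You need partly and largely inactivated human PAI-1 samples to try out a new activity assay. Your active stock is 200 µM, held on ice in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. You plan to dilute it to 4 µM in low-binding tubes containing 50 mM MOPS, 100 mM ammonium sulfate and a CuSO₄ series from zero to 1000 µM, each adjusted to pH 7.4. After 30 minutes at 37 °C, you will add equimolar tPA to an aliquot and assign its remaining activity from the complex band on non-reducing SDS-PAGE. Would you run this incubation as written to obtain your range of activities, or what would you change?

Active PAI-1 spontaneously folds into a latent form, with a half-life of roughly one to two hours at 37 °C, and copper speeds that loss of activity. For a copper series to give graded samples, the metal must stay dissolved and available, the uncatalysed loss must be modest, and the readout must distinguish active from inactive protein.

Solubility is the first thing to check, because millimolar copper in plain MOPS at pH 7.4 would tend to precipitate as hydroxide. Your buffer, however, contains 200 mM ammonium, which supplies a few millimolar free ammonia. This binds copper in soluble, rapidly exchanging complexes and provides a reservoir from which the protein can take it. The ammonium sulfate is therefore useful, and it explains why the series extends so far above the protein concentration. Copper sulfate can also acidify a solution, but you are adjusting each one.

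Next, consider the timing. The fiftyfold dilution carries over very little extra salt and hardly cools the tube. Without copper, thirty minutes should leave roughly 70 to 85% of the starting activity, while a severalfold acceleration would leave only a small fraction. That is the span you want. Mature human PAI-1 has no cysteines for copper to cross-link, and there is no added reductant to drive oxidative damage.

The gel suits the purpose because active PAI-1 forms an SDS-stable complex with tPA, whereas latent or cleaved protein does not. Equimolar tPA is enough for samples that are less than fully active. Some copper will accompany the aliquot, but little of it is free, and complex formation at micromolar concentrations is so fast that moderate slowing of tPA would barely affect the final band. You are also measuring each sample's activity, so you need not predict the exact copper response.

Run the incubation as written. I am fairly confident it will give you a useful range, from mostly active PAI-1 without copper to largely inactivated protein at the top of the series.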